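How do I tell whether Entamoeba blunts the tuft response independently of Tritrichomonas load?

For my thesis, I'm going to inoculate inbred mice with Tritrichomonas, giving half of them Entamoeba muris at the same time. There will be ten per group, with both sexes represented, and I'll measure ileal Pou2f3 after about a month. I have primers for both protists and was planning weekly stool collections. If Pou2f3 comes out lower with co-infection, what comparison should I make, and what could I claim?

Most people would compare stool copies and, finding no difference, declare the effect independent of load. That inference is unsafe. In C57BL/6J mice at four weeks, simultaneous co-infection reduces cecal Tritrichomonas and ileal Pou2f3 while fecal copies hold up. Expect cecal load to predict about half or more of the transcript variation, and check that it does in your strain.

Keep the stool for confirming colonization. At necropsy, take cecal contents as well and run Tritrichomonas 18S qPCR against an amplicon dilution series. Plot each mouse's Pou2f3 against its cecal and fecal copies separately, then fit expression against cecal burden, group and sex. Don't swap in cecal succinate, which stays high despite the weaker response, or ileal qPCR, which often fails in naturally colonized animals.

If co-infected mice sit lower on a shared line, you can write, "The weaker response most likely reflects reduced Tritrichomonas burden." Writing "E. muris has no effect on tuft cells or succinate delivery" would exceed your evidence. Argue for an additional mechanism only if the groups separate at comparable cecal loads.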